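Magnetic resonance spectroscopy is meant to measure chemicals in living tissue, recognising each by its frequency. Myo-inositol and glycine, however, have signals at nearly the same frequency. In mouse lumbar spinal cord, the peak that brain researchers call myo-inositol is probably mostly glycine, so the customary reading exaggerates myo-inositol.

Native gels are meant to reveal how many strands a DNA structure contains. But a lone guanine-rich strand, with its loops arranged a certain way, moves as slowly as a complex of several and is taken for one. Each method sorts along a single axis, on which different things can coincide.

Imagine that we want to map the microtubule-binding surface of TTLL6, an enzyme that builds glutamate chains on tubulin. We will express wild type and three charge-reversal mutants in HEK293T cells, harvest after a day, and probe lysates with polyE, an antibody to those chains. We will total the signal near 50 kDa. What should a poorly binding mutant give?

Our axis is mobility, and tubulin is our customary label. Any other glutamylated protein of that size will be added in, as glycine is. With the related enzyme TTLL11, these cells show just such a protein, still unidentified, between α- and β-tubulin. It stays modified when binding is mutated, making defective enzymes look active. We don't know that TTLL6 does the same. If it does, our total will fall too little, and we could dismiss a real contact site.

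So establish the pattern for this enzyme before trusting a number. Resolve the two tubulins, and identify each with its own antibody in a second channel. Run the TTLL11 binding mutant I594W alongside, which should show where the middle band lies. Then measure polyE on the verified α and β bands separately, each relative to total tubulin, and exclude anything between them.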